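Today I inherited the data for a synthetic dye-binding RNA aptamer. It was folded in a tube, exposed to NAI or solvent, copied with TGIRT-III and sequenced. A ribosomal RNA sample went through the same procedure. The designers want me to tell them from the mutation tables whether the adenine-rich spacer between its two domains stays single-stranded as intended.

Ordinarily I would call a quiet spacer paired, but that assumes its bases report well. With NAI and TGIRT-III, adenine can give the smallest mutation increase, despite its strength in other SHAPE protocols. This spacer could be open and still look silent. Support for that pattern is narrow, so I will compare treated-minus-control rates for A against the other bases at exposed, unpaired positions in our ribosomal sample. If A is low there too, I will rely on the spacer's other bases, or leave the question open if there are too few.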